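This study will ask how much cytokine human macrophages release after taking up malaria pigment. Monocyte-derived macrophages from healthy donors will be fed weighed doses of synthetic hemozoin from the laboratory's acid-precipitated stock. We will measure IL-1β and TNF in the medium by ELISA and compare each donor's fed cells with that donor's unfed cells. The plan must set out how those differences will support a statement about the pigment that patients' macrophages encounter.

**Rationale.** Fed-minus-unfed differences alone describe only our stock. In human monocytes, acid-precipitated hemozoin of unknown size can miss the IL-1β rise that natural pigment causes. Meanwhile, in a mouse macrophage line, nanocrystals from loosely controlled synthesis are more potent by weight than parasite-sized synthetic crystals. Whether human macrophages share that ranking is unknown, so we will assume no direction of bias.

**Reference material.** We will stir 500 mg hemin gently for 30 minutes in 100 ml degassed 0.1 M NaOH, then bring it to about pH 4 with propionic acid, added dropwise over 20 minutes with stirring. It will stand unstirred for 18 hours at 70°C. Three 3-hour washes in 0.1 M sodium bicarbonate will alternate with water, followed by three methanol and water cycles and vacuum drying over phosphorus pentoxide.

**Acceptance.** Scanning electron microscopy must show uniform crystals of 0.8–1.0 µm. Allowing for our diffractometer, the (031) and (131) powder peaks should have half-height widths near 0.3° (Cu Kα). Infrared bands will establish identity only.

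**Stock against reference.** Each donor's cells will receive each preparation at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. We will measure both cytokines and 24-hour nitrite. Human cells may give no nitrite response, and two absent responses will not count as agreement. The stock will be retained for a cytokine only if both preparations elicit it comparably. Repeated disagreement will move us to the reference.

**Decisive comparison.** We will assay the heme content of the selected batch and of natural pigment, dose them at equal heme, and calculate the synthetic-minus-natural response within each donor. Where they match, the synthetic batch will represent pigment for that cytokine. Where it runs higher or lower, we will publish the difference and confirm our main findings with natural pigment.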